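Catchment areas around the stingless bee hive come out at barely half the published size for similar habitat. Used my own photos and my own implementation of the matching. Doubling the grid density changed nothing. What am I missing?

My best bet is that you and the published work define catchment differently. The unchanged result on a denser grid makes sampling an unlikely cause. I'd check these in order:

1. Match the success criterion. A smoothly rising image difference, a heading within tolerance and a simulated bee reaching the hive give quite different catchments. Copy their step size and goal tolerance, and check the measure, since half the area is about 70% of the radius. Make sure your catchment isn't clipped by the grid edge.
2. Match the preprocessing. Sharp images, edge filtering and local contrast normalisation can all narrow homing catchments. Try 2° to 5° per pixel with their vertical field of view. Check their sky handling too, since nearby silhouettes against bright sky can pull headings off. If you score headings from raw greyscale, try zeroing the sky in both views, checking that this reduces skyline contrast.
3. Compare camera positions. A reference close to the hive wall, foliage or ground changes rapidly with movement. Try an existing photo a metre further out as the goal, and check their camera height.
4. Check consistency between photos. Tilt, heading errors and moving shadows create false minima. Look for jumps in image difference that follow shooting order, then realign or reshoot level, with fixed exposure under overcast sky.

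The most decisive test is running your code on the authors' images, if you can get them. Reproducing their number points to your photos or site, while missing it points to the analysis. Failing that, test on a simple rendered scene. If everything checks out, a twofold difference is plausible from closer vegetation alone, so report it alongside landmark distances.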